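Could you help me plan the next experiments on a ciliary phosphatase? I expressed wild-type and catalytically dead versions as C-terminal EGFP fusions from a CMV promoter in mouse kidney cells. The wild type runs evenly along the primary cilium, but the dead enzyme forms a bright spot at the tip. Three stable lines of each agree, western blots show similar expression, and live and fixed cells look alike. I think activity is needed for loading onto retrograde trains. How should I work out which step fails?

First find out whether the spot survives a change of tag. EGFP self-associates weakly, which could hold a fusion wherever it becomes concentrated. If the active enzyme limits its own delivery, only the dead one might reach that concentration at the tip. Your blots measure whole-cell amounts and would miss this, and all your lines, live or fixed, share EGFP.

1. Rebuild both versions with an unrelated monomeric protein such as mScarlet. Keep the promoter, linker and C-terminal position.
2. Choose several lines of each of the four constructs at similar expression. Confirm that the red wild type works, for example by rescuing a knockout.
3. Plot intensity from base to tip. From mean intensities, calculate (tip − background)/(shaft − background). A value near one means no enrichment. Ask whether the mutant exceeds the wild type under both tags, by more than lines of the same construct differ.
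4. Image a transport marker such as IFT88 in a second color. Its distribution shows whether the machinery itself piles up, and kymographs show whether the phosphatase travels with it.
5. If the spot appears with both tags, go on to delivery, retention and retrieval, including your loading idea. If it disappears with mScarlet, report it as a likely tag artifact and leave it out of your model.
6. Red proteins can mislocalize too, so settle any disagreement with monomerized EGFP, a small epitope tag or antibody staining of the untagged mutant, ideally at native expression.

The evidence for this artifact is limited. Its frequency is unknown, and self-association is only a proposed cause, so your spot may well be real. Until you have compared the four constructs, describe it as a property of the overproduced mutant EGFP fusion.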